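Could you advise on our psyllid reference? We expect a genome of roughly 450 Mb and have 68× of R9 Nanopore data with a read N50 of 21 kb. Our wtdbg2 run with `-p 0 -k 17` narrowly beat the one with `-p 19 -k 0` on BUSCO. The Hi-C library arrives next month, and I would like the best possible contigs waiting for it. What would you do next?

I would first find out what your second-place run offers. Switching homopolymer compression on or off can change which genes assemble and where contigs end, and a ranking conceals this. List the BUSCO genes complete only in that run, then align the two sets of contigs to find joins your favourite lacks. If either check shows additions, give both to quickmerge, with your favourite as query. Take the output forward only if it surpasses both equally polished inputs in gene recovery and contiguity, while length stays credible and duplication stays about level.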